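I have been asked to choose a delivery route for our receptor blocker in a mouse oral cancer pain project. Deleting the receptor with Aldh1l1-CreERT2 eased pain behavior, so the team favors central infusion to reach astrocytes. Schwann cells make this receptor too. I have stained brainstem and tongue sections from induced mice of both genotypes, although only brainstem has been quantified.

Recommending central infusion now would credit astrocytes with a benefit that could originate in the tongue. Schwann cells there can express Aldh1l1, and this driver can reduce floxed protein in tongue nerves, so I expect less receptor in ours. With only one protein as precedent, I need to check. I will co-stain Aldh1l1 with S100, outline nerves independently, and compare glial receptor signal per mouse against the Cre-negative group. Both routes stay open until a local manipulation or second driver shows which cells matter.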